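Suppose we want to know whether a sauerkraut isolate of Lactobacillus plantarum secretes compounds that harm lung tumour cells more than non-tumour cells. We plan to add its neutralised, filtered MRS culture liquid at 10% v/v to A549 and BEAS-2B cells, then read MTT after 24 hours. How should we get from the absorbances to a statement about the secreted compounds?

Every dose of supernatant is also a dose of broth. MRS by itself halves the BEAS-2B signal near 3% in a day, whereas H69 bile duct cells need around 30%. Tolerance therefore cannot be carried from one line to another, and that of A549 must be measured.

Let U be the blank-corrected untreated signal, B(c) the signal in uninoculated, pH-matched broth at concentration c, and S(c) the signal in supernatant. Then

S(c)/U = [B(c)/U] × [S(c)/B(c)].

The obvious ratio, S/U, can differ between lines through the broth factor alone, mimicking a difference in their response to the isolate. Dividing that factor out is insufficient, because when B/U is small, S/B describes cells that are already injured. We therefore require B/U to be about 0.9 or more.

To find that region, dilute broth twofold from 40% to below 0.1% on each line, using the planned medium and exposure. Then try supernatant beside broth from 4% to 0.0625%, where an effect may or may not remain detectable. For this isolate, we drop the 10% design and compare S/B only where both lines meet the requirement.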